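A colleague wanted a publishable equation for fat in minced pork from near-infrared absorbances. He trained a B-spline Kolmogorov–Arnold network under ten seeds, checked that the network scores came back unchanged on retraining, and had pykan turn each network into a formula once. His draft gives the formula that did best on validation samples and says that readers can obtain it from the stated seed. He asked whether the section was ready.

The claim about readers is untested. Conversion can vary from excellent to unusable while the seed and network score stay fixed, and one extraction per seed confounds that variation with differences between seeds.

Save the present equations. Then rerun the published seed, the poorest and another about six times each, in both shared and fresh processes. For every equation, compute validation fidelity, meaning R² with the network's predictions treated as the truth. Give medians, ranges and failure counts separately for repeats and for seeds, and print the chosen coefficients in full.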